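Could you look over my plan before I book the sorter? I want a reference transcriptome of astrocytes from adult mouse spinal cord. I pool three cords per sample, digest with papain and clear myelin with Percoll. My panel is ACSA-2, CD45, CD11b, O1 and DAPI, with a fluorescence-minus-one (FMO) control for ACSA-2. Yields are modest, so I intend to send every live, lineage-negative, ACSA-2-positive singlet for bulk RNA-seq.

A reference built from every positive event would probably credit astrocytes with neuronal and endothelial transcripts. In adult mouse brain, events above the FMO include both bright astrocytes and an ACSA-2-intermediate population carrying those two kinds of RNA. Your exclusion antibodies target neither source. Poor neuron survival will not protect you, because a fragment without a nucleus can contain RNA and still pass as a DAPI-negative singlet.

I would proceed as follows.

1. Gate live singlets negative for CD45, CD11b and O1. You still need these exclusions, since oligodendrocytes stain weakly and myeloid Fc receptors can bind the antibody.
2. Split the positive events into ACSA-2-high and ACSA-2-intermediate gates. This matters most. Display each on forward versus side scatter, and use their different profiles to place the boundary.
3. From a pilot preparation, collect high-only events, high-plus-intermediate events and some unsorted suspension.
4. Run qPCR for Aldh1l1 and Aqp4 for astrocytes, Snap25, Syt1 and Tubb3 for neurons, and Pecam1 and Tie1 for endothelium. Raise the boundary if either contaminant remains poorly depleted in the high-only tube relative to unsorted material.
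5. Collect only high events for sequencing, with the same criteria for every pool. If RNA is short, use a low-input library kit and keep the gate where it is.
6. Inspect those markers in log2 transcripts per million, adding Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes. You want strong astrocyte signal with all the other panels very low, which can be achieved in brain without CD31 exclusion.

This advice rests on limited marker evidence from whole brain, so your pilot must establish whether it holds in cord and how large the contamination is. Strict gating may also lose truly dim astrocytes, so describe your reference as a profile of ACSA-2-high cells.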